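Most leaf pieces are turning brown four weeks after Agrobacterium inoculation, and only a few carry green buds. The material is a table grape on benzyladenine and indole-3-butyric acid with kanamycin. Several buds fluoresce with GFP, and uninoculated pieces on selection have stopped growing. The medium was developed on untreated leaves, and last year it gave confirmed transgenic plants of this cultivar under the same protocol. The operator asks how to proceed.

Transformed cells under selection sometimes require hormones different from those that suit untreated leaves. That becomes a concern when fluorescent callus persists but never makes shoots, and it calls for comparing auxins at closely spaced doses. Here the medium has already delivered transgenic plants in this cultivar, and fluorescent buds are forming again, so keep it. Browning of much of the tissue is expected during selection. Continue transfers every two weeks, then elongate and root the buds. Confirm the plants by transgene PCR, a negative vir PCR and Southern blotting.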